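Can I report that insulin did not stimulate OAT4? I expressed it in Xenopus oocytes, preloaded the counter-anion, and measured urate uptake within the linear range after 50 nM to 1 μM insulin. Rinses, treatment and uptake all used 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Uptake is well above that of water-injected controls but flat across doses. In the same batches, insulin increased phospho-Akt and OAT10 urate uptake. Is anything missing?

The usual reading of a flat dose curve with working controls is that the transporter did not respond, and its weak point in oocytes is the bath. When the endogenous insulin receptor is tested in ND96, the 2 mM K⁺ can conceal a severalfold effect. A negative obtained that way needs repeating in K⁺-free isotonic medium.

Your recipe contains no potassium, however, and you used it for both treatment and uptake, so that concern does not apply. The Akt result shows that insulin signaled, and OAT10 shows that your assay could detect a change in transport. Go ahead and report the negative.

Subtract the matching water-injected background, then give the treated-to-untreated ratio and the absolute difference at each dose. Include confidence intervals across batches so that readers can see how large an effect you could have missed. State the buffer and show the positive controls. I would write that insulin did not detectably stimulate OAT4-mediated urate uptake under these conditions, which leaves efflux, other substrates and the intact kidney open.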